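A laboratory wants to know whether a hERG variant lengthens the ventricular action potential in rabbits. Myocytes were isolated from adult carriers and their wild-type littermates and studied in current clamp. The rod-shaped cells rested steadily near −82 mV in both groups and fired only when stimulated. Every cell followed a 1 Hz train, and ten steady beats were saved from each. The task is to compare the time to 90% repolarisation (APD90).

Compare the paced APD90 values as usual. Pacing can conceal a difference in cells that beat on their own, probably because the stimulus arrives before their late-diastolic voltages drift apart. Such cells also need an analysis of spontaneous APD, take-off potential and upstroke velocity. These myocytes, however, rest at a steady voltage, so the stimulus has no drift to interrupt. All followed 1 Hz, so none was lost for having a long action potential. Average each cell's ten beats and report the genotype difference with its confidence interval, treating cells as nested within rabbits.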